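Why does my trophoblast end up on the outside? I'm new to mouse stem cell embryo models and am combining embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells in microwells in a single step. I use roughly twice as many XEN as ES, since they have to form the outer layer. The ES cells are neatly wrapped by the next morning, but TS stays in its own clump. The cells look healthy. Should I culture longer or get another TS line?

Best answer: "Wrapped by the next morning" is the giveaway. At that stage XEN should cover only part of the ES cluster. Both XEN and TS want that surface, and XEN wins wherever it can reach. TS gets a foothold only when there is too little XEN to go around. Perfectly normal cells can therefore build the wrong structure just because of their numbers.

Waiting is unlikely to work, as most sorting stops after a day, and a replacement TS line would face the same competition. Try five or six ES, twelve to sixteen TS, and four or five XEN per well. Set up intermediate XEN doses and your current one next to it, changing nothing else. Not every lab gets this effect, and there is no firm cutoff, so that comparison is your check.

Stain for the three cell types on days 1 and 3. You want ES touching TS, with XEN eventually enclosing the pair. Even at a good dose, only a minority of wild-type aggregates will get there.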